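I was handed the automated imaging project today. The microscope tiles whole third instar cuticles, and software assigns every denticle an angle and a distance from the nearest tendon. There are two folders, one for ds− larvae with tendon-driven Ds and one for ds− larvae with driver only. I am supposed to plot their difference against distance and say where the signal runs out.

With this many denticles I could detect tiny differences, but would a faint tail on that curve be signalling? Far cells can deviate from baseline even where Ds–Fat bridges cannot form. Better precision would just measure that deviation more convincingly.

So I need the curve for animals that cannot respond. I'll request ft− larvae carrying the same driver and construct. Can I compare them with my existing reference folder? No, because ft− has its own denticle pattern. I need driver-only ft− larvae too, all imaged with identical settings.

I'll convert angles to (anterior − posterior)/total for each row in each larva, and check distances against cell outlines. Row 3 has tendons on both sides, so I'll set it aside.

Then I'll draw an expressing-minus-reference curve for each mutant, subtract the ft− curve from the ds− curve, and bootstrap whole larvae. The signal extends only as far as an unbroken, reliable excess toward the tendon. If the tails match, I'll write "no detectable propagation", noting that I assumed similar side effects and could have missed weak relay.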